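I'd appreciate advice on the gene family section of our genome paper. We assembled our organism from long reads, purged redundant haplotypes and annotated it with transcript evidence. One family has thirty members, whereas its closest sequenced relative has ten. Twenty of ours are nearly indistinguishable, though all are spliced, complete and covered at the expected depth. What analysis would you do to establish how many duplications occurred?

I would first test whether those twenty are passengers in something larger. An endogenous DNA virus carrying a single host-like gene adds another annotation with every insertion. Splicing, completeness and expected depth are all compatible with that.

Compare the loci with known endogenous viruses and repeats, and align their surroundings. Where similarity continues through adjacent genes, build a consensus from genomic BLASTN hits and walk outward until both ends appear. It may span hundreds of kilobases. Annotate it, using protein profiles to detect divergent viral polymerase, capsid and envelope genes.

Next, map it back, sum the matched bases without overlaps, and divide by its length. Half the number of element-host junctions should give a similar figure. If both approach twenty, the element may explain your excess, but verify that each gene sits within it.

Exclude confirmed viral copies from the duplication count, leave doubtful fragments unresolved, and screen the relative too. Nobody yet knows how common this is, and copies in ordinary host surroundings may well be real duplicates.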